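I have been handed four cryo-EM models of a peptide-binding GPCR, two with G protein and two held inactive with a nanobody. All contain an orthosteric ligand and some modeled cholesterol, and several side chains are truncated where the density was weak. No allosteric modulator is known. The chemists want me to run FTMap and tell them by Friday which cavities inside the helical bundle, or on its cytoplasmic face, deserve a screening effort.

What matters most is how I decide that a pocket passes. My habit is to demand 16 probe clusters, but that threshold comes from soluble proteins. In GPCRs, even interior allosteric pockets can bind potent ligands with a main hot spot of only 7 to 13. The likely reason, in part, is that clusters are limited, and the orthosteric and lipid sites take their share. I will therefore judge by rank within each model.

First I will strip each model to its seven-helix domain and rebuild the truncated side chains. Otherwise, probes will collect on partner proteins and in artificial holes.

Next I will run both FTMap, which ranks single hot spots by cluster count, and FTSite, which groups neighbors and ranks by probe-protein contacts. A pocket stays if it holds FTMap hot spot 0, 1 or 2, or matches one of FTSite's top three sites.

Before dropping anything, I will add up hot spots that share a cavity, starting with centers within about 5 Å, and keep the pocket if its total reaches the top three. Support for this step is thin, so I will inspect each merger.

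Passing in any of the four models is enough, because counts shift with conformation. Counts can order my list, but no lower cutoff has been validated. I will then overlay the ligands and cholesterol to flag their sites, which often rank first.

As a control, I will process related receptors with known modulators removed, counting a hot spot within 5 Å of the modulator as a hit. If those sites are missed, I will widen the rank limit for this family.

The chemists should hear that these are candidates with an unknown false-positive rate. Recovery may be poorer without a bound modulator, and neither program can rule out sites facing the membrane.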